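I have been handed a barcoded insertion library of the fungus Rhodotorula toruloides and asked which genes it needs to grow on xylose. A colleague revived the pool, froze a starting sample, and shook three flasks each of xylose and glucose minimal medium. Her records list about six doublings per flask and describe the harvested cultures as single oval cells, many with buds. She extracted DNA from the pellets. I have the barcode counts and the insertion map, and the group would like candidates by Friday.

My first question is whether biomass from shaken flasks gives a fair count of each mutant. With filamentous fungi it may not, and replicate fitness scores can be almost uncorrelated. The suspected reason, still unproven, is that hyphae extend and fuse without separating, so lucky germlings dominate the harvest. For a mold with uninucleate spores, I would default to agar, collect new conidia, and use a matched medium to remove general sporulation defects.

These cultures, however, consisted of single budding cells. Daughters detach and remix throughout growth, so each pellet samples a great many independent cells. There is no mycelium to cause that trouble, and I can analyze the liquid experiment as usual.

1. I will match barcodes to genes and retain insertions in the central 90% of coding regions, since those at the ends may leave function intact.
2. I will require three reads per barcode and twenty per gene, summed over the samples being compared.
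3. I will add a small pseudocount to handle zeros and divide by each sample's total to obtain relative abundances.
4. For each flask, I will calculate log2(final relative abundance / starting relative abundance) and average the barcodes within each gene.
5. I will plot replicate scores against each other and check that known xylose catabolism mutants are depleted, as I would for any screen.
6. I will repeat the calculation for xylose with glucose as the denominator, which separates xylose defects from generally slow growth.
7. I will call genes whose fitness is below −1.5 and whose fitness divided by its estimated standard error is below −3 in both comparisons.
8. I will put genes supported by several insertions first, recommend testing individual mutants, and mark genes without enough coverage as unscored.

The existing counts suit the question, so I will start on them today.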